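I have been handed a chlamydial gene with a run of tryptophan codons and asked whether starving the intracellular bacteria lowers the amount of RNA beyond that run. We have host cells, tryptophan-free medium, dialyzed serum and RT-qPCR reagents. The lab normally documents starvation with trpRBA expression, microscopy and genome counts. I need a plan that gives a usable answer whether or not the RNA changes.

What would make me believe a negative? Our normal checks would not. Withdrawal can raise trpRBA around a hundredfold and send the bacteria into persistence while ytgCR, a gene capable of polarity, shows none. Presumably repression lifts well before charged tRNA runs out. That explanation is unmeasured, and the contrast rests on one gene in serovar L2, so I should compare treatments myself.

I will set up four arms. One stays replete, and one gets tryptophan-free medium plus vehicle. The third gets 120 µM indolmycin to block tRNA charging, also without tryptophan, which would compete with it. The HeLa window of 8 to 28 hours after infection is my starting point. The fourth gets interferon-gamma to make the host destroy tryptophan, titrated from the HEp-2 dose of 0.5 ng/mL.

Next I need amplicons flanking the run inside the gene, with efficiencies of 95–105%. I will compare 2^(Ct5′ − Ct3′) between arms.

Before looking at my gene, I must see ytgD:ytgA fall. It already sits at about a fifth or less in fed cultures, so only a further drop counts. I will keep indolmycin even if withdrawal moves that control, because polarity across an operon does not guarantee it inside a gene.

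For specificity, I will use similar amplicon spacing in groEL_1, which has no tryptophan codons, and ompA, whose tryptophan codons are not consecutive. Long exposures may affect ompA too, so I will pilot the shortest one that moves ytgD:ytgA.

To probe Rho, I can add 25 µg/mL bicyclomycin for the last four hours and check that ytgD:ytgA recovers. Failure to rescue my gene would leave termination possible.

If my ratio stays flat under validated harsh treatment, I can report a meaningful negative. If it falls, decay remains an alternative to termination, and blaming those codons would require mutating them.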